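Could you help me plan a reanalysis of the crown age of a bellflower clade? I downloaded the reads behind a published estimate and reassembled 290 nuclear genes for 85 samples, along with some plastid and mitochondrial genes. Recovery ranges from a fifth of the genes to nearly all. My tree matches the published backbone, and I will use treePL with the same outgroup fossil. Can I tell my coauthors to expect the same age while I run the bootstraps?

Please tell them the age may change substantially. Matching trees show agreement about relationships, whereas your date is approximately the fossil's age multiplied by the ratio of crown depth to calibrated node depth, in substitutions per site. Handling divergent outgroups or sparse samples differently can move that ratio by tens of percent. Your bootstraps would miss this, since they all descend from one processed matrix.

Spend most of your effort on building and dating alternatives. Reproduce the published pipeline as a baseline. Then align your own loci and samples in at least two ways, for example with MAFFT and with codon-aware MACSE. From each alignment, make three matrices, requiring perhaps 25%, 50% and 80% of genes per sample, given your recovery. Protect the samples that define the crown and the fossil node. Give every matrix fresh branch lengths, its own smoothing cross-validation and its own dated bootstraps, leaving the calibration untouched.

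Date each organellar genome on its own, and put little trust in mitochondrial genes if they are patchy and barely variable.

Wherever two intervals are disjoint, compare the depth ratios, read through the outgroup alignments and look for unusually long tips. Swap one processing step at a time to locate the cause. Rerun with only the samples both matrices contain, so that you can separate processing from sampling.

Next, pick your preferred version on data quality, regardless of how close it comes to the published date. Try other calibration ages and clock models on it and on the youngest and oldest versions.

In the paper, list every estimate with its interval, and headline the span of defensible results as a sensitivity range, without a 95% label. I can't predict which way your age will move, because there is little evidence to generalize from. These runs will show how stable it is, though they cannot prove which date is correct.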